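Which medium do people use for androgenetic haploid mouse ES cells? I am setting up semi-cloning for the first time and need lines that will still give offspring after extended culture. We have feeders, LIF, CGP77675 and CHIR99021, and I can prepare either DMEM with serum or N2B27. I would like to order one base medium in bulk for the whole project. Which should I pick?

You need both, in sequence. Plate zona-free blastocysts on feeders in DMEM with 15% fetal bovine serum, because outgrowths begun in N2B27 fail to passage. After the first or second passage, transfer them to serum-free N2B27 for good, so buy mostly that. Cells left in serum look fine initially, but their H19 and IG-DMR methylation slips and they yield fewer offspring. Both media must contain 1.5 µM CGP77675, 3 µM CHIR99021 and 1,000 U/mL LIF from the first day. Verify both regions by bisulfite sequencing early and again late.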